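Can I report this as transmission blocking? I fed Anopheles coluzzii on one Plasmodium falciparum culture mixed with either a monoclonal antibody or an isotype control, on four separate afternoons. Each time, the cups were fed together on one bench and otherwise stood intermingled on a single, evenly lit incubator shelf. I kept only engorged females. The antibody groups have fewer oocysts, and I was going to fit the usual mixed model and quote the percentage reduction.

Yes, go ahead. Such a comparison can mislead when one group is kept darker from a few hours before the meal until the next morning. Darker mosquitoes tend to develop more oocysts, even with matched feeding times and similar meals. Your cups shared one bench and one evenly lit shelf, so lighting cannot explain the difference.

Fit a binomial model for prevalence and a negative binomial model for counts, with treatment fixed and feed and cup random. Report 100 × (1 − treated/control) for both, alongside the control values.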